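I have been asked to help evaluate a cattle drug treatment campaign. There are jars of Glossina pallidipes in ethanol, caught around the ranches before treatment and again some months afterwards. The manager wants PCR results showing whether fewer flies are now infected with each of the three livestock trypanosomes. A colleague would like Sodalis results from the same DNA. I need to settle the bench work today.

PCR cannot distinguish a trypanosome living in a fly from one being digested. That matters here, because treating cattle changes what the flies swallow. With whole flies, I could report a fall in infection that was mostly a fall in contaminated meals.

Meal DNA is said to last as long as eight days in the abdomen, but just a day in the head. Picking hungry-looking flies won't rescue me when they feed every three days or so. I'll cut off each head with its proboscis, change blades, and column-purify that alone, treating both collections identically.

Do I lose any targets? I would expect T. vivax and T. congolense in mouthparts, but heads also yield Sodalis, and T. brucei turns up far more than gland dissections would lead me to guess. The foregut and salivary ducts come along, after all. I'll screen for all four.

I'll call this head positivity, since it misses midgut-only infections and may include yesterday's meal. Those timings are only preliminary, so I'll also run some abdomens from each collection separately.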